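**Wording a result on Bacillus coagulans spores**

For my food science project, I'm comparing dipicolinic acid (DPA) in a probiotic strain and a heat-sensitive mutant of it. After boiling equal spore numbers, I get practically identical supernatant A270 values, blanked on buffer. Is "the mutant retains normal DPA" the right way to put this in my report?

**Best answer:** You haven't shown that yet. Many cell components absorb at 270 nm, and spores with hardly any DPA can give a high value before boiling. Whether your species does this is uncertain, so check.

For every spore batch, keep an equal aliquot at 37°C during the hour's boil. Pellet both and calculate boiled minus unboiled A270. Two high, similar readings suggest background or leakage.

Then test both supernatants by terbium fluorescence (excitation 270 nm, emission 545 nm) against DPA standards in phosphate-free buffer. Base your sentence on that result, provided added DPA is recovered.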